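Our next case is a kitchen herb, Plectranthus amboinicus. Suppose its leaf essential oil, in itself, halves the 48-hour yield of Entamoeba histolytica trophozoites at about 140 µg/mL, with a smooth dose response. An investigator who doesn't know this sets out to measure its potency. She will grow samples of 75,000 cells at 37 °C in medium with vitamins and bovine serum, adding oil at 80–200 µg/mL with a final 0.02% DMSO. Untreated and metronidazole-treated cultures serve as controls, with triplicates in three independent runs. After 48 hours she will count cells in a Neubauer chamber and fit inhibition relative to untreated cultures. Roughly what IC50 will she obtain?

I first want to know what separates the treated cultures from the untreated ones besides the oil. The obvious difference is DMSO, because without a vehicle control any solvent effect gets credited to the oil. To move the IC50 appreciably, it would have to cut yield by something like 10% or more on its own. But 0.02% is only about 3 mM, and Entamoeba trophozoites ordinarily tolerate several times that, up to a few tenths of a percent. The error doesn't formally cancel, but it should be far smaller than the counting noise.

Next I wonder whether the cells receive the nominal dose. The oil is volatile and there is little solvent to carry it. However, this oil is typically rich in carvacrol or thymol, which dissolve in water to roughly 1 mg/mL, well above her top dose, and serum helps disperse the less soluble components. Serum may bind some oil, but it is a normal part of the medium in which potency against growing amoebae is defined. These cells are also normally grown in tightly closed, well-filled vessels to limit oxygen, which restricts both evaporation and vapour transfer to the controls. I see no reason to expect a large shift.

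Finally, I check whether the count measures the same thing in both groups. Healthy amoebae adhere while injured ones detach, but the routine chilling and resuspension before counting recovers both. The starting inoculum is the same, and her ratio of treated to untreated cells at 48 hours is precisely the yield that the oil is said to halve. Her range of 80–200 µg/mL brackets that midpoint, so with a smooth response she can interpolate it even without reaching both plateaus.

I expect her to obtain an IC50 of about 140 µg/mL, within ordinary experimental scatter, with no meaningful contribution from the DMSO.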